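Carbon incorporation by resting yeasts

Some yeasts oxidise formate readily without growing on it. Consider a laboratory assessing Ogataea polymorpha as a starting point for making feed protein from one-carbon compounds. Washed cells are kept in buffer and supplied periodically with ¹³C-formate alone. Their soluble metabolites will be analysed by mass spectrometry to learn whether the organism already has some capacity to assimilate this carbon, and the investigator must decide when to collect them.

Although longer exposure seems likely to strengthen a weak signal, enrichment in free metabolites can rise and then recede. The probable cause is starvation: formate yields little energy, assimilation stalls, and unlabelled cell material refills the pools. Refeeding does not reliably prevent this. Collect cells at roughly 24 hours, while they are still consuming formate, and sooner if measurements between feeds reveal a sharp slowdown. This guideline derives from limited work on Komagataella phaffii, so in another species it should be checked by comparing one-day and three-day extracts.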